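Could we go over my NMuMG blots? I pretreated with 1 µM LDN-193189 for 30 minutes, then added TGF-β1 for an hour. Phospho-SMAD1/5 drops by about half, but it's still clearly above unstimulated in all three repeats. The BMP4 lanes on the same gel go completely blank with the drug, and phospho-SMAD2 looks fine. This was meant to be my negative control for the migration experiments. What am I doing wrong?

Probably nothing. LDN-193189 at 1 µM blocks the BMP4 response but only partly reduces TGF-β-induced phospho-SMAD1/5. Your blank BMP4 lanes show that the drug works, and intact phospho-SMAD2 shows that ALK5 is still active. TGF-β signals to SMAD1/5 through ALK5 activating ALK2, and inhibited ALK2 may still recruit SMAD1/5 for ALK5 to phosphorylate weakly, though that explanation is unproven.

I wouldn't raise the dose, as off-target effects are already a concern. Instead, add 0.125 to 0.25 µM SB-431542 to your 1 µM LDN-193189. SMAD1/5 phosphorylation is more sensitive to ALK5 inhibition than SMAD2 phosphorylation is, so this should remove the remainder while largely sparing SMAD2.

Repeat the one-hour treatment with vehicle, each inhibitor alone, the combination and 10 µM SB-431542, alongside unstimulated cells. Take the lowest SB-431542 dose at which the combination returns phospho-SMAD1/5 to baseline with phospho-SMAD2 near its uninhibited level. Id1 and Id3 induction should fall sharply while Junb induction persists. If Junb falls, lower the dose.

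If a band survives, see whether it sits lower than the BMP4 band, since some antibodies also detect phospho-SMAD3 at about 50 kDa. Rerun the lysates further on an 8% gel, probing duplicate lanes for phospho-SMAD3 and, if you can borrow one, with a second phospho-SMAD1/5 clone. If it is SMAD3, change antibody or quantify only the upper band. If that is ambiguous, 48 hours of control, Smad3 or combined Smad1 and Smad5 siRNA should identify it.

For migration, use the combination to block SMAD1/5, and 10 µM SB-431542 as the negative control for TGF-β signalling as a whole. Confirm with the double knockdown, or ideally a knockout, since leftover protein can hide an effect. Include drug-only wells and check cell numbers at the endpoint, because 1 µM LDN-193189 over a day or two can slow growth and look like reduced migration.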